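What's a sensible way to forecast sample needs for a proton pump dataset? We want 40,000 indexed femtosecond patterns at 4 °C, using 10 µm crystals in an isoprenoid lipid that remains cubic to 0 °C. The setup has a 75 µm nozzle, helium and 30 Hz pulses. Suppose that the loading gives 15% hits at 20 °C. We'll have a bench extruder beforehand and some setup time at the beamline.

Your reference yield and your real run involve the same soft carrier at different temperatures. An opening only sets where such a material starts. How it swells, piles up or detaches afterwards decides how much gets probed. For you that means the lipid thickness crossed by each pulse, and a forecast at 15% is likely to have you preparing more protein than you need.

On limited evidence, chilling this sort of phase broadens the stream, and the pulses leave it accumulating in lumps where a warm one snaps off. Stiffening is the probable reason. Hits can roughly double, and indexed frames go up even as the indexed share drops.

The bench extruder will understate this, so use your setup time to film both temperatures with the beam on. Average dozens of diameters for each and take the cold-to-warm ratio r. Your warm mean is λ = −ln(1 − 0.15), or 0.16 crystals per shot, and the cold hit fraction is approximately 1 − exp(−rλ). If r were 1.8, that would be 25%. This estimate can run low, so update it with a short cold pilot, and base the final sample volume on your flow rate and that pilot's indexed frames per collected frame.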